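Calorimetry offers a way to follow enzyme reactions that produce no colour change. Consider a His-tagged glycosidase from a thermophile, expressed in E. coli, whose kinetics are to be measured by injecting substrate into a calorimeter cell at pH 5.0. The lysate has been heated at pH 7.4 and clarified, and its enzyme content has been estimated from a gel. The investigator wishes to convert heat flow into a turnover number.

A turnover number requires knowing how much enzyme remains dissolved in the cell. Preparations that survive neutral heating can largely precipitate in acid, making the catalyst seem slow. Prefer unheated enzyme: bind clarified lysate to cobalt or nickel resin, wash at neutral pH, elute at pH 7.4, and acidify only when assembling the reaction, matching cell and syringe buffers. Because the evidence comes from only one enzyme, test any preparation directly. Hold an aliquot under the final conditions for a full run, centrifuge, compare supernatant and pellet by SDS-PAGE, and confirm activity.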